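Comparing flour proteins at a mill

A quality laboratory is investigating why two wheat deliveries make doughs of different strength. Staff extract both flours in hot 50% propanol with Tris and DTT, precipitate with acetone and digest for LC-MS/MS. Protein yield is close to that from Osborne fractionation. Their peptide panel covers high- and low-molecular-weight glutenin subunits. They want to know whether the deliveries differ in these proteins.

Keep the present extraction and apply it identically to both flours. Glutenins form disulfide-linked polymers, which DTT breaks into subunits that dissolve in hot aqueous propanol. The preparation therefore suits the analytes.

A different choice is needed when the targets are amylase/trypsin inhibitors. Those minor, salt-soluble proteins can be under-recovered while overall yield looks excellent. Room-temperature ammonium bicarbonate tends to give higher inhibitor totals, chiefly through 0.19, 0.53 and WASI, with little change in CM types. Reports are not unanimous, so a laboratory adding inhibitors to its panel should test both extractions on its own flours.

The mill's panel contains only glutenin subunits, so that concern does not arise. Bicarbonate would in fact leave most glutenin in the residue. Proceed with replicate extractions, confirm that each peptide is specific to the subunit or group it represents, and normalise its signal to an internal standard and to flour mass. Compare the deliveries against the variation between replicates, and also express the results per total protein if their protein contents differ.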